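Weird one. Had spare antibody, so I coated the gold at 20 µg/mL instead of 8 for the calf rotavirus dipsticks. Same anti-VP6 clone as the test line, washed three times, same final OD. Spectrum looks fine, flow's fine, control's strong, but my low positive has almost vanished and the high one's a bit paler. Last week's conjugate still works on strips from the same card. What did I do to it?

You probably overloaded the gold. With the same clone on both sides, densely coated particles can tie up the VP6 epitopes before they reach the test line, even when well washed, and crowding can also make the antibody bind less well. Weak positives suffer most, while an anti-species control stays strong. Free antibody competing for VP6 is the other candidate, though after three washes it would more likely be shedding from the gold than left over.

To separate them:

1. Spin an aliquot of the new conjugate, keep the supernatant and resuspend the pellet in fresh buffer to the same OD. Run your low positive straight away. Recovery points to free antibody.
2. Add that supernatant to last week's conjugate, with a buffer-only addition for comparison. If it kills the line, something soluble is competing. If it doesn't, and the rewashed gold is still weak, blame the coating.

An extra wash may rescue a free antibody problem, but shedding can recur, and an overcrowded batch is best remade at 8 µg/mL. To optimise, try small batches at 4, 6, 8 and 12 µg/mL, checking the pH after adding antibody, since more stock buffer can shift it. Run each at OD 0.5, 1, 2, 4, 6 and 8 at a fixed volume, because too much conjugate per strip can also mask epitopes. This varies between labs, and some strips improve with more, so check above and below your usual OD. Choose the stable combination with the best low positive and a clean negative.

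Your spare antibody is more likely to help on the test line.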